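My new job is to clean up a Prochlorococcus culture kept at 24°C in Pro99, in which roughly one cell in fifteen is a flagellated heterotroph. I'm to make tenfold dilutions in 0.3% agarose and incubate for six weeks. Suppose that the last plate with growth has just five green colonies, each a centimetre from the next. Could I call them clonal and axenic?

That inference treats visible spacing as isolation. But spacing among the things I can see says little about invisible things that move. Heterotrophs probably swim through gel this loose, so I could label a mixed colony axenic. Nor do five colonies establish single-cell origin: if hundreds of cells went in, the survivors might have been clumps.

Better evidence would come from counted cells on a dried surface, still supplied by the bacteria they often depend on. I'll set a 0.2 µm membrane over soft medium holding 100,000 live helpers per mL, immediately add twelve 10 µL spots, and dry them thoroughly to prevent swimming.

At 125 cells/mL, full recovery should average 1.25 colonies per spot, with 29% empty. Much less leaves clonality uncertain. I'll reserve "axenic" for picks that leave broth clear for three days and contain no chlorophyll-free cells under SYBR staining.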